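A lineage-marker PCR is supposed to pick out the Listeria isolates worth sequencing when tracing contamination in a factory. However, some members of the very clone being sought can lack the marker, probably through deletion by mobile DNA, and are wrongly cleared.

Enzymes used to identify sugars have a similar blind spot. One that clips terminal galactose from ordinary chains fails on zebrafish egg chains ending in two linked galactoses, which therefore score negative. Both tests miss variants even while their controls work.

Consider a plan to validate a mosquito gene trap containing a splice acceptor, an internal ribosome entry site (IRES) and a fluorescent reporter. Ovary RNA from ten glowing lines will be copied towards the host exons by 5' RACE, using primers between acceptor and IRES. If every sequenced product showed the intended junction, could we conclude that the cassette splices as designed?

Here too, the test can answer only for forms that it recognises. Messages spliced beyond the primers would be as invisible as markerless bacteria or resistant sugars, while even a few conventional messages would supply a reassuring positive. We could conclude only that intended splicing sometimes occurs.

In at least one mosquito construct, host exons join a cryptic acceptor just before the reporter, eliminating the IRES despite good fluorescence. To check for that, prime within the reporter's coding sequence, at roughly bases 200–300 for reverse transcription and 120–180 and 50–100 for nested PCR. Sequence products of all sizes, and read upstream to see where cassette actually gives way to host.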